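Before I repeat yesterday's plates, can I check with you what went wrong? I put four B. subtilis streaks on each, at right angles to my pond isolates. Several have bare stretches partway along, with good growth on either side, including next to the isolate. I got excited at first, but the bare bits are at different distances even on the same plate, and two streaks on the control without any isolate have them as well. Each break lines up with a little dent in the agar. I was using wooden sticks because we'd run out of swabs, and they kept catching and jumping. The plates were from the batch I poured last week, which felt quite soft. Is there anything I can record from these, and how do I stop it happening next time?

The sticks almost certainly caused the gaps by digging into the soft agar and skipping, leaving stretches uninoculated. The matching dents and the breaks on your control are the giveaway. Real inhibition would normally start beside the isolate and extend a similar distance on each streak. It can sometimes appear only farther out, but would then recur at a similar distance on undamaged agar and be absent from the control.

Photograph the plates and record the run as "streaks interrupted by agar damage, also seen on control; repeat required". Don't measure the breaks as zones. Where B. subtilis grew evenly along the whole streak, right up to an isolate, you can note "no inhibition seen under these conditions" as a provisional result. Mark any streak with a dent and gap as unreadable.

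For the repeat:

1. Pour fresh plates with 1.5% agar, about 20 to 25 mL each. A week's storage shouldn't soften them, so check the recipe and swirl the bottle before pouring, as agar settles. Dry off any surface moisture.
2. Grow the isolates as before, subculturing from your stocks or original plates.
3. Use swabs if they have arrived, or a smooth, cooled loop held at a shallow angle with almost no pressure. Failing that, pipette about 10 µL along each line without touching the agar and let it soak in.
4. Dilute fresh B. subtilis to faint cloudiness, about 0.5 McFarland, since a heavy inoculum can hide weak activity. Reload for each streak and work towards the isolate, stopping about 1 mm short.
5. Keep the control without an isolate, and add a known producer if you have one. Only score the run if the control streaks are continuous and even.

While the isolates are growing, try your streaking tool on a spare plate from the new batch. Unbroken lines the next morning will tell you the problem is fixed. If clean streaks still reach the isolates and match the control throughout, give the isolates a longer head start, around five to seven days, or try a second medium before calling them inactive.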